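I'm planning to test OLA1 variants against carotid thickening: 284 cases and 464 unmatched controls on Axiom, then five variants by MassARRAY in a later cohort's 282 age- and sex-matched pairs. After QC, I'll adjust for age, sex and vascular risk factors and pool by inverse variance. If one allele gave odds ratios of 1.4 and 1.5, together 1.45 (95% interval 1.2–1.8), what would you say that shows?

Your two studies differ in cohort, matching and platform, so it is worth checking whether pooling conceals disagreement. The log odds ratios are about 0.34 and 0.41, a gap of 0.07. Your pooled interval implies a standard error of roughly 0.10, and since the studies have similar effective sizes, each should have one near 0.15. The standard error of their difference is then about 0.21. The gap would need to be around 0.4, six times what you have, to signal conflict. Two studies cannot exclude modest heterogeneity, but any weighting of these estimates lands between 1.4 and 1.5. Provided both count the same allele under the same genetic model and the second analysis respects the matching, pooling is reasonable.

The other concern is selection, since picking the best variants from the first study can inflate their effects. The later cohort is the check on that, and its estimate has not shrunk. On its own it would give a rough interval of 1.1 to 2.0 and a p-value near 0.006, which would survive correction for five variants. The pooled result is about 3.6 standard errors from zero, with p around 0.0003. That is good evidence for a targeted gene study, though short of genome-wide significance. Agreement across two platforms also makes a genotyping artefact unlikely.

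I would say you have a replicated, moderate association between that OLA1 allele and carotid thickening, independent of the factors you adjusted for. The odds are about 45% higher, per copy if you used an additive model, with a plausible range of 20% to 80%. Report both study estimates alongside the pooled 1.45. The allele may be tagging a nearby causal variant, so showing that it acts through OLA1 would take fine mapping and functional work.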